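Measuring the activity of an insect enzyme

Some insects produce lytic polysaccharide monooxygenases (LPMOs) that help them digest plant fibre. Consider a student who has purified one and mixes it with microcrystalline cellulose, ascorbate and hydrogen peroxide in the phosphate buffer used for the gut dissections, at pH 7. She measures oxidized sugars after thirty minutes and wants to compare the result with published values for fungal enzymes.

A single yield blends three properties: how quickly the copper is reduced, how quickly the reduced enzyme cleaves, and how long it survives. Phosphate can slow the first about tenfold and shorten the third, while initial cleavage rates remain normal. This is known from very few LPMOs, and not all respond, so an insect enzyme must be tested directly.

Prepare phosphate, MOPS and Bis-Tris reactions at the same pH and temperature, with 100 µM ascorbate and 50–100 µM H₂O₂. Follow peroxide by electrode, diluting the enzyme until the initial slope is clear. Record that slope and total turnover separately. If consumption ceases early and fresh enzyme restores it, inactivation is indicated.

Next, measure reduction by anaerobic stopped-flow fluorescence. Plotting observed rate constant against ascorbate concentration gives k_red as the slope. Reduction is unlikely to limit output when k_red × [ascorbate] far exceeds v/n, where v is turnover per enzyme and n is cleavages per reduction, typically about twenty. Poorly accessible crystalline cellulose lets peroxide reoxidize the copper, lowering n and making slow reduction more consequential.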